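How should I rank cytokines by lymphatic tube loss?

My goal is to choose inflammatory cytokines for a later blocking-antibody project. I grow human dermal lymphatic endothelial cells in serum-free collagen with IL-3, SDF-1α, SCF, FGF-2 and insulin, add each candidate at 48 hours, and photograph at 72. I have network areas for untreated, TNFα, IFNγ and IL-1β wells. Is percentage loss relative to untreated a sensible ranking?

Best answer: Your untreated wells contain only the blood endothelial factors, so they probably have few tubes to lose. Lymphatic cells in that medium chiefly form cords that seem to fragment unprovoked. Normalizing cannot repair that baseline.

Repeat the cultures with 10 µM tubacin, 10 µM SB239063, 10 µM forskolin and 100 µM IBMX added to your factors from the moment the gel sets. This gives branching, lumen-bearing networks in two to three days without VEGF-C or phorbol ester. Since the evidence is mostly one lab's images, check CD31 confocal cross-sections against factors-only wells.

At 48 hours, add candidates in fresh medium containing all factors and drugs. Fix 24 hours later and measure predetermined fields. Percentage loss is then 100 × (1 − treated tube area / unstimulated tube area). For a positive control, combine 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin, which overrides the drugs.

Be careful about discarding inactive candidates, particularly IL-1β, because the drugs may hide a response. Retest by withdrawing the drugs at 48 hours and comparing gels with and without the cytokine.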